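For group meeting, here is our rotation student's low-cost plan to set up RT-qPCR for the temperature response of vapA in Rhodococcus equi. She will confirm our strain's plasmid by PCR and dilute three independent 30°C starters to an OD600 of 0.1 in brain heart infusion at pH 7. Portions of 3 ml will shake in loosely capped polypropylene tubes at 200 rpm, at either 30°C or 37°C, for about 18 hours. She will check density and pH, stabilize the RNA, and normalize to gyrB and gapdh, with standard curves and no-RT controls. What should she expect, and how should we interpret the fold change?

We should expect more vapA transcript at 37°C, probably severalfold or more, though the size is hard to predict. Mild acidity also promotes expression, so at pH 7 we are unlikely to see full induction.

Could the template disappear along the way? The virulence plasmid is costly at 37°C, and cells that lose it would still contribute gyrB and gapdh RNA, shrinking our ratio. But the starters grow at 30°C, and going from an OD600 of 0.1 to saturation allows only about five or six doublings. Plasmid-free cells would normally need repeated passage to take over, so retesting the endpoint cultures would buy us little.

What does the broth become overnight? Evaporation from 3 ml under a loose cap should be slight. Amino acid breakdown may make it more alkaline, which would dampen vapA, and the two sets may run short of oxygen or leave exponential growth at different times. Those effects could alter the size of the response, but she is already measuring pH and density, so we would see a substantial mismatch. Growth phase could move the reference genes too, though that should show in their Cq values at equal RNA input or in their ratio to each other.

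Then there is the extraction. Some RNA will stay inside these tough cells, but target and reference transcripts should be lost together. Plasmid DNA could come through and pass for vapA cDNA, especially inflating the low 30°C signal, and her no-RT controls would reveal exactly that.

All of those controls test whether we measure the RNA correctly, but what would tell us if the reference cultures were already induced? Nothing would, since every ratio sets them to one. Here the organism has a quirk that had to be discovered by growing it, as no general principle predicts it. Some lots of polypropylene tubes, and of other plastics, turn vapA up substantially at 30°C. The surface may be responsible, though the evidence on cause is thin. We could see only a few-fold increase and wrongly blame our strain, the pH or the primers.

She should put every culture, starters included, in loosely capped glass, using 3 ml per 16 mm tube. If she later wants disposables, she can compare several from that lot against glass at 30°C. In glass we can expect a difference of around a hundredfold or more, and we will read the three paired, efficiency-corrected ratios, alongside density and pH, as the temperature response after overnight growth.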